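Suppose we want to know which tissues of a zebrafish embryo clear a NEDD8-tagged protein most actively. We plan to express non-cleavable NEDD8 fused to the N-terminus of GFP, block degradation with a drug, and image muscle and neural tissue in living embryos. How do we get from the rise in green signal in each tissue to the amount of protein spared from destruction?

An image records background plus the light from fluorescent molecules. At fixed settings, the signal is F = B + bP, where B is background, P is reporter abundance and b is average brightness per unit of protein. If B and b are unchanged by treatment, subtracting vehicle from drug gives ΔF = bΔP.

A small ΔF can therefore mean either little accumulation or low brightness. In mouse EL4 cells, directly joined NEDD8-GFP yields roughly a fifth as much fluorescence per unit of accumulated protein as a ligand-stabilized GFP reporter. Whether zebrafish share that deficit is unknown, but if they do, a tissue with active clearance could look idle.

The first task is thus to favor a large b. Build the fusion with the spacer SIINFEKL between NEDD8 and GFP. In EL4 cells, this greatly strengthens the fluorescence response to blocked ubiquitination and preserves rapid turnover.

The second task follows from rearranging the equation to b = ΔF/ΔP. We need a measurement of protein that is independent of fluorescence.

1. Express the reporter in one tissue at a time. In parallel embryos, express a known fluorescent, destabilized GFP that needs ubiquitination for its degradation.
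2. Compare MLN7243 with DMSO for both. The cell culture condition is 10 µM for 3 h, so confirm an effective, tolerated exposure for embryos.
3. Image the embryos, then lyse them for a linear-range GFP blot. Distinguish intact fusion, near 36 kDa, from free GFP, near 28 kDa.
4. Calculate ΔF/ΔP for both constructs within each tissue.

Similar ratios, with accumulation of intact fusion, support imaging in that tissue, and ΔF/b then estimates the protein spared. A severalfold shortfall or predominant cleavage calls for blots and a new junction. We will build the spacer version, compare tissues by blot until it passes, and blot any tissue that fails to brighten.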